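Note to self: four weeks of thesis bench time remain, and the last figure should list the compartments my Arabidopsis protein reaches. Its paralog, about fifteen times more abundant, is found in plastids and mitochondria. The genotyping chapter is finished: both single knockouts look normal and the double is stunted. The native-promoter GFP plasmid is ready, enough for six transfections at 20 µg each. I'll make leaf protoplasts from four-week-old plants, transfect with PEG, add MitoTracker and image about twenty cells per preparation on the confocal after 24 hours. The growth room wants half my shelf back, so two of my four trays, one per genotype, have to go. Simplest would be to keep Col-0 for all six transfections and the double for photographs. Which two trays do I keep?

Col-0 is the natural reference, and the stunted double would be a poor protoplast source, with any odd localisation hard to separate from general sickness. But Col-0 also supplies a full dose of the paralog, so I need to ask whether that could change what I see. One protein is unlikely to saturate the general import machinery, and carrying mine in as a partner is implausible because these organelles mostly import unfolded chains. The paralog could, however, occupy binding partners that stabilise my protein, or simply keep the organelles healthy enough that no backup is called for.

The genetics make that worth taking seriously. The paralog knockout looks normal and the double does not, so my much scarcer protein apparently covers for the loss. It may always be in both organelles, or only one organelle may matter for growth. But its abundance or targeting might also change when the paralog is missing. Six Col-0 transfections could then agree perfectly and still leave a compartment off my list. The paralog knockout tests this in healthy leaves, whereas my own gene's knockout only removes a little untagged protein and leaves the paralog in place.

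Wall digestion, PEG and a day of incubation all stress cells, but both genotypes would get the same treatment. Chlorophyll and MitoTracker could mimic a faint organellar signal, which matters with a native promoter, so I'll set the background using leftover untransfected, dyed cells. That costs no plasmid.

Three preparations per genotype still give about sixty cells each, and the double only needs photographing once, which I can do today before clearing it out. I don't know that localisation will differ, but I'm fairly confident this is the better use of the shelf. I'll keep Col-0 and the paralog single knockout, do three transfections in each, and list the compartments by genotype.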